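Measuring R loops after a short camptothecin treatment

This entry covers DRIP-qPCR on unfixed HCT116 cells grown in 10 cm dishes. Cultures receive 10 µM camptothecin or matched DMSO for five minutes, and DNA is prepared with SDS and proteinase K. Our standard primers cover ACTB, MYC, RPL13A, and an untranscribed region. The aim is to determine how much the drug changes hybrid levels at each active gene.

1. Remove the drug and rinse with warm PBS. Trapping of topoisomerase I reverses once camptothecin is gone.
2. **Incubate every dish in drug-free medium for 15 minutes at 37°C.** This lets the enzyme rejoin the DNA. Earlier SDS leaves nicks that are thought to release nearby hybrids, reducing or erasing the measured induction. DMSO dishes have few such nicks, so equal handling gives no protection.
3. Aspirate and scrape into SDS/proteinase K at room temperature. Most complexes should have cleared by now.
4. Add a hybrid spike-in before immunoprecipitation to correct for pulldown efficiency. Divide locus percent input by spike-in percent input, then treated by DMSO. Extraction losses remain invisible to both this correction and RNase H controls.
5. On first use, compare zero and 15 minutes of recovery, and check clearance of protein-linked DNA by SDS/KCl precipitation. The interval has been examined only at selected loci.
6. Record the pulse and recovery times, since hybrids may change after washout. When exact timing matters, crosslink without recovery and use R-ChIP.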